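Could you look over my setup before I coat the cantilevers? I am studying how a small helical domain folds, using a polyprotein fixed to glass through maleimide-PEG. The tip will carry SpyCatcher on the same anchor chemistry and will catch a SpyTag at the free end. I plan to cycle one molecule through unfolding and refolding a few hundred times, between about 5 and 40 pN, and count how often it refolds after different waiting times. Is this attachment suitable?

A hasty review would reject your covalent pickup and send you off to reclone for force you will never use. The concern it would have in mind arises in nanonewton pulling on maleimide-thiol anchors. There, bench experience is that SpyTag/SpyCatcher tethers detach at a lower maximum force than those held by the reversible Fgβ/SdrG handle, which passes 2 nN.

Your cycles stop at about 40 pN, so the tether never approaches its maximum force. What you need is to keep hold of the same molecule for a long time, and a covalent link suits that well.

Pick up a molecule and confirm from its unfolding steps that you have a single tether with the expected fingerprint. Relax it, wait for the chosen interval, and stretch it again, keeping the pulling speed the same throughout. For each waiting time, divide the number of cycles in which the unfolding step returns by the total number of cycles. You have no need to strengthen the anchors, so coat the cantilevers with SpyCatcher as planned.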